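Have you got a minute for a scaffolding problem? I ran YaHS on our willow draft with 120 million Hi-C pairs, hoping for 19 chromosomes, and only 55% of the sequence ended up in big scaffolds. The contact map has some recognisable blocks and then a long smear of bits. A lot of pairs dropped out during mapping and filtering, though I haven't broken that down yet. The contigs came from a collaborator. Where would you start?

I'd start by breaking down the lost pairs, because 120 million should be plenty for willow. Map with bwa mem -5SP, run pairtools parse, sort, dedup and stats, and see which pattern fits.

- Many pairs with low mapping quality suggest retained haplotypes, my best bet in a heterozygous willow. Check for high BUSCO duplication or an assembly well above the usual 300 to 450 Mb, then run purge_dups and remap. Willow's ancient duplication leaves some real duplicates, so avoid overpurging.
- Many duplicates or pairs under 1 kb apart suggest a poor library. You want tens of millions of unique, informative contacts, and low complexity calls for a new library from young leaves.
- Many unmapped pairs suggest contamination or a different genotype. Screen the reads and contigs, including for chloroplast DNA.
- Good pair statistics point to short or misjoined contigs. With an N50 below roughly 100 kb, reassembly will probably help more than tuning YaHS.

Ask your collaborator about read type, ploidy, previous purging and whether both datasets came from the same tree. A polyploid may do better with HapHiC. If it's a shattered short-read assembly, map the original reads back, since low depth and heterozygosity can reveal redundant fragments that BUSCO misses. Real sequence may be missing too, so try other k-mer settings before purging.

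Then rerun YaHS at mapping quality 10 and curate in Juicebox. If it still stalls, order the remainder against a chromosome-level Salix genome with RagTag, labelling those joins as reference-guided.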